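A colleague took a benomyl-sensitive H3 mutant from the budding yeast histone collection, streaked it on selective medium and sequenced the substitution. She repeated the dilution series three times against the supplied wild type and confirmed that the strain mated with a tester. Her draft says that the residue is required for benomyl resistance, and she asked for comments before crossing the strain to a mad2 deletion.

Review: The work supports only the statement that this library strain is sensitive. All three repeats share any hidden changes in the stock, and a diploidized strain would have passed every check, including mating. In the planned cross, it would produce dead spores that could be misread as an interaction with mad2.

She should hold the cross until she has compared the stock with known haploids and diploids by flow cytometry. To keep her claim about the residue, she also needs to reconstruct the mutant, because even pronounced phenotypes sometimes fade or become more severe in a new host.

That means integrating the marked allele at a differently marked H3-H4 deletion in a haploid whose other locus is intact. After confirming marker replacement, flanking PCR and sequence, she can cross in the second deletion. Several independent isolates and an identically built wild type should be checked for ploidy, frozen, and spotted with and without benomyl. Her conclusion may well be right, and it can stand if the sensitivity returns and is inherited with the allele.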